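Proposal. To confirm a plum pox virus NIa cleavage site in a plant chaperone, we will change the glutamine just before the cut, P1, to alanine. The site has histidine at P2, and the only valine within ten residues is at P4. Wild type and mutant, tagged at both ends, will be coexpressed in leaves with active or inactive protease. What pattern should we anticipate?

Review. Many readers would worry about missing an unstable fragment, but the two tags let you look for either product.

I also considered whether one substitution is enough, since supposedly dead sites can retain activity and make a correct assignment look wrong. An NIa site can survive this very mutation, probably because the new alanine becomes the small residue following a cut one position upstream. That escape needs a valine at P5 to take over as P4. Your region has no second valine, so no shifted register has an anchor, and there is no reason to mutate P2 as well.

Proceed with the single substitution. Expect fragments from wild type with active protease, and only full-length protein in the other three lanes.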